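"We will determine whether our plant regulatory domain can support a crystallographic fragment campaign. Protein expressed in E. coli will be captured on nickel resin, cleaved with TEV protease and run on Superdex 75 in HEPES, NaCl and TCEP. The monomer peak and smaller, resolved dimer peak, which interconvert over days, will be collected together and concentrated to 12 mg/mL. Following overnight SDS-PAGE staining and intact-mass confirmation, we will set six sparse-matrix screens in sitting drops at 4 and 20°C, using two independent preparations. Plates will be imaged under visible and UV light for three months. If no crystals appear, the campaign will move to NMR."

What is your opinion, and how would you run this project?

Empty plates would send this whole campaign to NMR, so I am asking whether they could stay empty even if the domain crystallizes readily. Six screens at two temperatures over three months make a reasonable first search, and 12 mg/mL is a sensible starting concentration. Tag cleavage removes a common source of disorder, UV imaging helps distinguish protein from salt, and TCEP makes a disulfide-linked dimer unlikely.

The pooling step holds my attention. Species that resolve on Superdex 75 and interconvert over days are separated by a substantial kinetic barrier, perhaps because the dimer is domain-swapped. They will behave as two different molecules while crystals are trying to nucleate. Combining them deliberately adds a closely related contaminant that could join a growing lattice and disrupt it. SDS-PAGE and denaturing intact mass would both report one clean polypeptide, and the second preparation would reproduce the same mixture. Every check could therefore pass on a sample poorly suited to crystallization.

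Would separating them be pointless if they equilibrate again? With exchange over minutes it would be, but exchange over days leaves a useful window for nucleation, probably longer in the cold. Concentration may favor the dimer and speed its formation, however, and waiting overnight for the gel spends part of that window. Some mixtures do crystallize because the lattice selects one form, so failure is not certain, but a negative result would be hard to interpret.

I would run the project with two changes. First, collect the peaks separately, discard the overlap, and screen the monomer, with the dimer in its own plates if there is enough. Second, concentrate cold and set drops on the day of gel filtration, running the gel and mass confirmation in parallel. I am fairly confident that pooling creates an avoidable risk of a false negative, though separation cannot guarantee crystals. If the freshly separated material also fails, moving to NMR is reasonable.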